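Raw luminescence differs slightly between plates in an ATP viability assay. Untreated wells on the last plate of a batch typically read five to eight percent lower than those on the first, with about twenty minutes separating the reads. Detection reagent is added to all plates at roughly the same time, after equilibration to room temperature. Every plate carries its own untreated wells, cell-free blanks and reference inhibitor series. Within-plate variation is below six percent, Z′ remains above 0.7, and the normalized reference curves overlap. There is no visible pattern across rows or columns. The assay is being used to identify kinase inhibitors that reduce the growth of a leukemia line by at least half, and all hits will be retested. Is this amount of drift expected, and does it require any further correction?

Yes, this drift is expected, and it needs no correction beyond normalizing each plate to its own controls. Glow-type ATP signals decay slowly after reagent addition, typically with a half-life of several hours. A loss of five to eight percent in twenty minutes corresponds to a half-life of roughly three to four and a half hours, which fits well with adding reagent to all plates together and reading them in turn.

The decay reduces the signal in all wells by about the same proportion, so it cancels when treated wells are divided by untreated wells on the same plate. Your overlapping reference curves show that this is working, and a Z′ above 0.7 with variation below six percent leaves ample room to detect a 50% reduction.

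For the screen itself, I would proceed as follows.

1. Subtract each plate's mean blank, then express every well as a percentage of that plate's blank-subtracted untreated mean. Avoid pooling raw control values across the batch, since that would bring the drift into the results.
2. Keep the present equilibration, batch size and timing, including the usual ten minutes or so for the signal to stabilize before the first read.
3. Accept plates on their own performance, for example a Z′ of at least 0.5 and a reference IC50 within about twofold of its running average.
4. Retest hits as planned. If capacity allows, include compounds giving 40 to 50% inhibition, because ordinary well-to-well noise can move a borderline compound across the cutoff.

If you later scale up to batches that take an hour or more to read, stagger reagent addition so that each plate waits about the same time. At the current batch size, you can run the screen as it stands.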